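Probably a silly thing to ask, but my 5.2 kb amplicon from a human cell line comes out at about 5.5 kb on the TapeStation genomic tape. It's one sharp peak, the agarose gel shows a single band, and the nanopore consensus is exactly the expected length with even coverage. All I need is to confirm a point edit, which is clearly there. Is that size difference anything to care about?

No, that difference is nothing to worry about. Reading 5.5 kb for a 5.2 kb product is an error of about 6%, which is within the roughly 15% sizing accuracy specified for genomic tape in this range. The TapeStation estimates size from migration against a ladder, so the amount loaded and the salt in the sample can both shift the number a little.

The nanopore consensus is the better measure of length, because it comes from reading the molecule itself. A real 300 bp insertion would appear as extra sequence in the reads, whereas you have the expected length with even coverage. The sharp peak and single gel band agree with one clean product, so I wouldn't rerun the tape or repeat the PCR.

For your records, save a view of the aligned reads at the edited position in IGV and note the fraction carrying the new base, since a consensus generally reports only the majority. In a clonal diploid line, you would expect nearly all reads to carry a homozygous edit and about half to carry a heterozygous one. Many human lines have extra chromosome copies, so fractions such as one third or two thirds are also possible. A few percent of reads with another base is usually ordinary sequencing error.

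You can report the amplicon as 5.2 kb with the edit confirmed by sequencing, and carry on with your experiments.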